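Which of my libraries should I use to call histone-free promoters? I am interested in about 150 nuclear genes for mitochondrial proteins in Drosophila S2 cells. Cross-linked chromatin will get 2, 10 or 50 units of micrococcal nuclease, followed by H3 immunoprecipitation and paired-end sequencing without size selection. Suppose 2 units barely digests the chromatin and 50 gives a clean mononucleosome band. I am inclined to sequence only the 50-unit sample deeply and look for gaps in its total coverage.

Many S2 promoters that appear nucleosome-depleted yield short, H3-associated fragments when cross-linked chromatin is lightly digested. That signal fades with more enzyme and is swamped in total coverage, so your barely digested sample is the one you most need.

Sequence the 2-unit and 50-unit libraries deeply. They are 25-fold apart, and the middle dose adds little. Compute fragments per nucleosome as count × 170 bp / mappable genome size. Go well past 240 overall and 1.3 for the short fragments at 2 units, because half or more of callable positions are still missed at those depths.

In each library, separate fragments below 140 bp from those spanning 140–200 bp, making sure that the split is just under the nucleosome peak. Give each class its own counts-per-million normalization, then overlay them at your transcription start sites.

A short-fragment peak in the gap at 2 units does not tell you what kind of particle produced it, but it does rule out calling that promoter histone-free. Report those promoters as histone-associated, and apply your usual analysis to well-sampled promoters without one.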